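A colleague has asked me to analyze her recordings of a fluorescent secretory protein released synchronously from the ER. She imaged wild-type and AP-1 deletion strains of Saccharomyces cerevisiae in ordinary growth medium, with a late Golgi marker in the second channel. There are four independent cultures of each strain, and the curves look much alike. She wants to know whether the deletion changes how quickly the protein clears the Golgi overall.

Similar curves in an AP-1 mutant make me pause, because I know how they can mislead in mammalian cells. There, microtubule-dependent tubules can carry unsorted cargo out of the Golgi ribbon and keep the decay looking normal. For HeLa cells, I would want a parallel nocodazole experiment and a look at the carriers before judging the adaptor's contribution.

These cells are budding yeast, though. Their Golgi consists of dispersed cisternae, and their secretory vesicles travel on actin cables using myosin. Microtubules do not drive that traffic, so nocodazole would have no such escape route to close. I can proceed with the recordings I have.

I will subtract background, correct for bleaching, and sum the cargo signal within the marked cisternae of each cell. After checking that arrival is comparable, I will fit the decline from the peak with F(t) = A·exp(−t/τ) + C. I will report τ(deletion)/τ(wild type) with a confidence interval, treating cultures as replicates. If it lies tightly around one, I will tell her that overall clearance speed is essentially unchanged.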